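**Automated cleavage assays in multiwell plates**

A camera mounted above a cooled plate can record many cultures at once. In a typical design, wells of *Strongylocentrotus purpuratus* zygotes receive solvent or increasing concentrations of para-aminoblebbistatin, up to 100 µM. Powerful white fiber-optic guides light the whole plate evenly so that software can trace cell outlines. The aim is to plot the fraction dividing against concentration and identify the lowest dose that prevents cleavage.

The usual practice is to leave the lamps on throughout recording, but this can make the inhibitor seem less potent than it is. Its advertised photostability does not guarantee a lasting block. Intense white light can release even a 100 µM arrest in 5–7 minutes with no change of medium, producing rapid furrowing and sometimes full division.

Build the curve from plates kept dark. Dose about 60 minutes before cleavage, and prepare a separate covered plate for each time point, since lighting one well exposes its neighbors. Follow timing in a separate solvent dish. Read each plate once with brief, dim transmitted light, or fix it under dim light before imaging. Record furrowing separately from division, because 50 µM allows substantial furrows that mostly fail.

To validate the instrument, expose spare treated plates for several durations and compare them with dark plates at the same measured temperature. This is necessary because release is documented only qualitatively, in this species. Its light threshold is unknown, heating may contribute, and well volume may alter the response.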